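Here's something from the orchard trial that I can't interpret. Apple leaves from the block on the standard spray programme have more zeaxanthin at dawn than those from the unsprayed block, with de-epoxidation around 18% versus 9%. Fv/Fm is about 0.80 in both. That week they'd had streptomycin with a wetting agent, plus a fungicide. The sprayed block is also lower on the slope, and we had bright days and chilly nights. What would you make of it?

My best bet is that the lower block is colder at night and is holding on to more zeaxanthin. An Fv/Fm of 0.80 suggests little photoinhibition, and both de-epoxidation values are modest, so I wouldn't change the spray programme on this evidence. Because spray and slope go together, though, this comparison cannot separate them.

I would consider these explanations, in order:

1. Cold air is pooling downslope. Chilly nights slow the conversion of zeaxanthin back to violaxanthin, and bright mornings on cold leaves generate more. Put shielded loggers at canopy height in both blocks, and see whether the gap shrinks after mild nights.
2. The streptomycin is contributing. It blocks chloroplast protein synthesis and, once inside a leaf, can slow that same conversion while Fv/Fm stays level with untreated leaves. The effect seems indirect, possibly through blocked photosystem II repair. Whether an orchard spray gets enough into apple leaves is uncertain, even with a wetter helping it in. A normal Fv/Fm does not exclude an effect of the fungicide or wetter either. Look for yellowing on young leaves and a gap that follows application dates.
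3. The leaves or sampling differ. Exposure, leaf age, water status and nitrogen all matter, and even early sunlight can raise zeaxanthin within minutes. Sample matched leaves before first light, alternate between blocks and freeze them immediately in liquid nitrogen.

For a quick check, collect shoots from about six trees per block at dusk, stand them in water in the dark, and hold half at 20 °C and half at 4 °C. Measure pigments at collection and at dawn. If the blocks converge in the warmth and both retain zeaxanthin in the cold, temperature is a sufficient explanation. A gap that survives warming suggests longer acclimation or a spray effect.

To settle it, randomise sprayed and shielded branches on five or six trees at each elevation, sampling pigments before application and one, three and seven days afterwards. If the spray matters, compare water, wetter alone, streptomycin plus wetter, and fungicide at label rates. Count trees as the replicates, and check whether the total xanthophyll pool per chlorophyll differs too.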